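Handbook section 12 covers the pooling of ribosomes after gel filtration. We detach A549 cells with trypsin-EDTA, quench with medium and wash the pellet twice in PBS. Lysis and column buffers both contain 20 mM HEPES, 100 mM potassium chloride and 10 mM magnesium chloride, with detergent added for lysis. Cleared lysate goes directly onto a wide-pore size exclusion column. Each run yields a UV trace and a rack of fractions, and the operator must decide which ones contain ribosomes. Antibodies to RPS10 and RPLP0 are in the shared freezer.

Both stock antibodies are suitable here. They become unreliable when lysate receives enough EDTA to remove its magnesium, which can release RPS10 and some RPLP0 into late fractions. In this procedure EDTA touches only intact cells and is washed away before lysis, so the ribosomes have magnesium throughout.

1. Mark the early ribosomal peaks on the UV trace. Ribosomes are large and rich in RNA, so they absorb strongly and emerge ahead of most soluble protein.
2. Load an equal share of each fraction beside a sample of input. Equal shares make the lanes comparable, and the input shows that detection worked.
3. Probe for RPS10 and RPLP0. In this buffer they report the small and large subunits respectively, including those within 80S ribosomes and polysomes.
4. Pool the early fractions in which both signals coincide with the UV peaks, because these hold the ribosomes. The harvesting step gives no reason to validate replacement markers.
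5. Keep the pool cold and in column buffer, since the particles continue to need magnesium to stay intact.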